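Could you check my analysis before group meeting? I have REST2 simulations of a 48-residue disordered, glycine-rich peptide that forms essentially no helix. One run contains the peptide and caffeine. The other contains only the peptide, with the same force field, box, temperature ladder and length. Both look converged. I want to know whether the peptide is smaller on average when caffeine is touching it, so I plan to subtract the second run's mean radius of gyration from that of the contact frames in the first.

Go ahead as planned. False compaction can arise when the unbound frames of a ligand-containing run stand in for the free protein, because those frames can be too expanded. Your reference comes from a separate, matched simulation without caffeine, so that problem does not apply.

Using the unscaled replicas, select frames with any peptide and caffeine heavy atoms within about 6 Å. Calculate ΔRg = Rg(bound) − Rg(peptide alone), and combine the two blocking errors in quadrature. A negative difference clearly beyond that error supports compaction. A difference within it means no detectable change in mean size.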